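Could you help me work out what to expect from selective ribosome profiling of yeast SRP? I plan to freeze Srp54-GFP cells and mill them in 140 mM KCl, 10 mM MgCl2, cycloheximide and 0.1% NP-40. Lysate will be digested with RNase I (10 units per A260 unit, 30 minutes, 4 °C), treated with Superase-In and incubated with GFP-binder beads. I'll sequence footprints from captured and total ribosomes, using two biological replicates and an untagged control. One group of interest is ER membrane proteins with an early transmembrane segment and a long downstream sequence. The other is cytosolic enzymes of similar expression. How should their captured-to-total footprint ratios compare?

SRP binds a translating ribosome most stably once a hydrophobic targeting segment emerges from the exit tunnel. Srp54 grips that segment and also contacts the ribosome beside the exit. Capturing Srp54-GFP therefore selects ribosomes engaged by SRP, and their footprints show how far translation had progressed. Dividing by total footprints corrects for expression and local pausing.

SRP contains RNA, so it is reasonable to wonder whether RNase I would release it before capture. To erase the contrast, digestion would have to strip Srp54 from most substrate ribosomes. It may nick exposed parts of the SRP RNA, but nicked ribonucleoproteins generally stay assembled, and Srp54's contacts with the nascent chain and ribosomal proteins do not require an intact RNA backbone. Your digestion is limited and cold, with magnesium stabilising the complexes. Some loss of yield is possible, but it is unlikely to change which group is enriched.

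The ER membrane proteins should have clearly higher captured-to-total ratios than the cytosolic enzymes. The tunnel holds roughly 30–40 residues, so expect the main rise about 40–60 codons after the start of the transmembrane segment. The long downstream sequence ensures that this segment emerges well before termination. Enrichment may then decline as ribosomes are handed to the translocon, making positional profiles more informative than whole-gene averages. The cytosolic enzymes should give low, fairly flat ratios, and the untagged control should lack the rise after the transmembrane segment.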